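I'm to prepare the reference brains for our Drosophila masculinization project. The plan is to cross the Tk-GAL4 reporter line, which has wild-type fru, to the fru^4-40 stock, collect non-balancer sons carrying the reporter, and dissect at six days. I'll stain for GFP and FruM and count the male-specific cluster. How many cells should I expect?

I needn't worry about counting neighboring Tk-GAL4 cells by mistake, since the FruM stain will distinguish them.

What makes me pause is that these are heterozygotes with one productive copy, and I'm about to treat them as fully male. Copy number alone can be a poor guide when the combination of alleles matters. Females with one fru^M get the whole cluster over fru^4-40 and only part of it over wild type, and nobody knows why.

But that shortfall belongs to females relying on fru^M opposite a wild-type allele. My cross contains no fru^M at all. These flies are +/fru^4-40 males, making FruM by ordinary male splicing, and that genotype has normal Tk-GAL4 neurons. I'll set up the cross as written and expect about five to six cells per hemibrain, depending on the reporter.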